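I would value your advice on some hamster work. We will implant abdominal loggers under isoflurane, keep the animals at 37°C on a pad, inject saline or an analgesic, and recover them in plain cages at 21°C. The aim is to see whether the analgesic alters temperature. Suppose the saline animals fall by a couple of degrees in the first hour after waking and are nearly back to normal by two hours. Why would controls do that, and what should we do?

That pattern would resemble one known in adult male spontaneously hypertensive rats. Despite warming during isoflurane surgery, they can cool by 2–3°C within about an hour of waking in unwarmed cages at about 21°C, even on vehicle. The depth and timing in hamsters would have to come from your own traces.

The reason is only partly understood. Anesthesia probably leaves temperature regulation impaired after waking, but the surgery or injection may contribute, and your curves would not separate these. Whatever the cause, the pad helps only while the animal lies on it, and small animals lose heat quickly in a cool room.

House each hamster alone with half its cage over a 37°C mat for six hours. This keeps rats warmer, but confirm it in four to six hamsters. Log every five minutes from waking, since a two-hour check can miss the minimum, and note the air temperature beside the cages. Compare both groups with normal hamster temperature, because matching curves could both be low. Adjust the warming until the controls stay near normal, and then assess the analgesic.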